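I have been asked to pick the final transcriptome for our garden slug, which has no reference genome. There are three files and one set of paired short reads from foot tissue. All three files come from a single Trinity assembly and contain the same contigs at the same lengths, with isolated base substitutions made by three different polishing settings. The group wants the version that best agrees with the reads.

Most people would keep the highest RSEM-EVAL score. That can mislead when candidates differ in structure, because it rewards completeness, tolerates duplicates and false joins, and can reverse TransRate's ranking. Labs report this unevenly, so with different assemblers I would check both scores, plus full-length recovery and redundancy.

These files, though, share every contig and join. None can win by carrying extra copies, and only their base calls differ. I will run RSEM-EVAL on each with identical reads and settings, and keep the highest scorer.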